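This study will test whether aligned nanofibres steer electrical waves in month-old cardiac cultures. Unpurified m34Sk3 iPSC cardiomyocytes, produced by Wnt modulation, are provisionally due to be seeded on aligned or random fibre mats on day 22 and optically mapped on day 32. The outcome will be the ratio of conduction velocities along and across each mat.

Seeding must move earlier. Replated on day 21 or beyond, these cultures form clusters with slow, disordered conduction, which could mask or mimic guidance by fibres. Older cardiomyocytes may be less able to organise into pathways, or extra matrix may make the cultures fragment into clumps. Transfer by day 18 yields uniform conduction.

We will confirm unbroken wavefronts, with undissociated wells of equal age as a reference, before comparing velocity ratios between mat types. Both types will be seeded on day 17 and carry their cells until mapping on day 32.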